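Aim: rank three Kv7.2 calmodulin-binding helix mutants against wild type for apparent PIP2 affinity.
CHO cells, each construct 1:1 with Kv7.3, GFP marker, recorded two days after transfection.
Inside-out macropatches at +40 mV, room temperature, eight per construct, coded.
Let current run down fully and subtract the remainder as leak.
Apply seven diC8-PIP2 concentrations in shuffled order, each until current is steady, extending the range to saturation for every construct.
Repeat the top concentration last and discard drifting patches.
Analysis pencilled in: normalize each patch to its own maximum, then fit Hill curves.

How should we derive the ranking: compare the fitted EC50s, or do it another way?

Each patch reports a current that is the product of channel number, single-channel current and open probability. Dividing by its own maximum removes the first two, provided they stay constant, leaving relative opening as a function of diC8-PIP2. The midpoint is the concentration needed for half of that construct's maximal activation. It mixes binding with gating, which would trouble a claim about binding constants, but the stated aim is apparent affinity.

The step I would most suspect is treating the largest observed current as a true maximum. A weak mutant that never reached its plateau would have a poorly constrained midpoint and could look misleadingly sensitive. Here the range is extended to saturation for every construct, so that step is supported. A mutant might still have a lower maximal open probability, but measuring that would answer a separate question about efficacy.

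The bottom of the curve matters too. Residual native PIP2 would add to the applied lipid, but complete rundown removes its measurable contribution and supplies the leak baseline. Waiting for steady current deals with slow equilibration, shuffling separates concentration from elapsed time, and repeating the top concentration catches loss of channels or a changing seal. Differences in expression largely cancel within each patch.

Could the current come from something other than the intended channel? CHO cells have little native current of this kind, and wild-type Kv7.3 alone conducts very little, so substantial lipid-dependent current should involve the Kv7.2 construct. The shared Kv7.3 subunits may soften a mutation's effect, but the ranking is of these coexpressed channels. Likewise, +40 mV is ordinarily near the top of their activation curve, and it defines the same condition for every construct.

I find no gap that calls for another measure. Compare the fitted EC50s, fitting each patch separately and comparing log EC50 across constructs with patches as the replicates. Rank the lowest EC50 as the highest apparent affinity, and leave unordered any pair whose difference the eight patches per construct cannot resolve.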